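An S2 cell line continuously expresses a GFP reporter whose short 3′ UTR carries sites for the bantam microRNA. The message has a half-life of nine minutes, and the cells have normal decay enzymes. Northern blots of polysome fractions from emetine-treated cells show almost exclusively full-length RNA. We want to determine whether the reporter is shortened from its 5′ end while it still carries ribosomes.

Give 5 µg/mL actinomycin D for nine minutes, then add 100 µg/mL emetine for ten more before harvesting.

To see why, let intact RNA, F, be made at rate s and enter decay at rate kF. Fragments, I, disappear at rate qI. Then dF/dt = s − kF and dI/dt = kF − qI.

At steady state, I/F = k/q, which is small when fragments clear quickly. Loading more RNA cannot change it.

In general, the ratio R = I/F obeys dR/dt = k − (q − k)R − sR/F. The last term is dilution by new transcripts. Setting s to zero removes it, so R rises. Meanwhile, F falls as 2^(−t/9), leaving half at nine minutes and about 6% at thirty-six. One half-life is therefore a reasonable compromise, after which emetine prevents runoff.

Fractionate on 15–40% sucrose and seek shortened polysomal RNA recognized by a 3′ coding probe but not a 5′ probe. Experimental support is only qualitative, so also try a shorter wait and emetine alone. The enriched ratio measures neither steady-state abundance nor decay rate.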